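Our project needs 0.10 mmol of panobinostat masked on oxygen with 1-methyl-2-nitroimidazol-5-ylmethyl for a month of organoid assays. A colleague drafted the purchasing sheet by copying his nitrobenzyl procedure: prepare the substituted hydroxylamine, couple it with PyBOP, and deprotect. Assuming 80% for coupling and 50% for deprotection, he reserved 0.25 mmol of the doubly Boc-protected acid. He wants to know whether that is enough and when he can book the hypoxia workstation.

He should reserve about 0.6 mmol, plus pilot material, and delay booking. His estimate depends on O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, which, unlike its nitrobenzyl counterpart, is unstable. Its breakdown is too poorly understood to assume that a fresh, cold batch would work.

The sheet should instead describe alkylation of the protected hydroxamic acid. Concern about N-alkylation need not deter him, because the O-alkyl product forms well with the amine and indole blocked.

First, he should stir the acid with 1.5 equivalents of carbonyldiimidazole in dry THF at room temperature for an hour, then with 2 equivalents of hydroxylamine hydrochloride for 18 hours, budgeting for 50–65%. Meanwhile, he should convert the nitroimidazolyl methanol into its chloride, with the precautions due a potent alkylator.

Next comes deprotonation with sodium hydride in dry DMF for 20 minutes at −5 °C. After adding the chloride, he should let the mixture warm to room temperature and stir for 18 hours, budgeting for 70–85%. He can begin with 1.0–1.1 equivalents of each, lowering them if LC-MS shows a 278 Da addition alongside the desired 139 Da. The risk of thermal runaway with NaH/DMF means small batches and no heating.

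Finally, trifluoroacetic acid and triisopropylsilane in dichloromethane, for about an hour at room temperature, should give 50–60% after reversed-phase HPLC.

At roughly 20–30% overall, the acid required is 0.10 mmol divided by 0.20–0.30, or about 0.33–0.50 mmol, so 0.6 mmol leaves a margin. These yields have limited backing, and his pilot should confirm them.

He can book once carbon NMR shows an oxygen-bound methylene and the ferric chloride color is gone, since mass alone cannot locate the mask. HPLC must also exclude free panobinostat, which would harm oxygenated organoids and obscure the selectivity he wants to measure.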